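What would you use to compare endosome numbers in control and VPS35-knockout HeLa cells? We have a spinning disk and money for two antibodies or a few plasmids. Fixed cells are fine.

I'd use immunofluorescence with two antibodies, EEA1 for early endosomes and LAMP1 for late endosomes and lysosomes. Rabbit anti-EEA1 (Cell Signaling C45B10) and mouse anti-LAMP1 (H4A3, inexpensive from DSHB) work well together in HeLa cells. Staining the endogenous proteins avoids the variable expression of plasmids, and overexpressed Rab5 or Rab7 can itself change endosome size and number.

Grow both lines on #1.5 coverslips to about 60% confluence and feed them on the same schedule. Fix in 4% formaldehyde for 15 minutes, then block and permeabilize for 30 minutes in PBS with 3% BSA and 0.1% saponin. Keep saponin in the antibody solutions, since its effect is reversible. Start with both primaries at about 1:200 for an hour, followed by cross-adsorbed 488 and 568 secondaries at 1:500. Add DAPI and, if you have it, far-red phalloidin for cell outlines.

Take whole-cell stacks with a 60× or 100× oil objective at 0.3 µm steps, using identical settings and avoiding saturation. Choose fields in the DAPI channel to avoid bias. Segment in 3D with Fiji or CellProfiler, using the same rules for both lines, and aim for 30 to 50 cells per line in each of three independent experiments. Run the statistics on the experiment means.

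Record object volume, total marker intensity and cell size alongside the counts. VPS35 loss can enlarge endolysosomal compartments, and crowded objects near the nucleus merge during segmentation, so a lower count need not mean fewer endosomes. Check the outlines by eye on a few cells from each line.

If recycling interests you more than degradation, swap LAMP1 for transferrin receptor. Plasmids are the better purchase only if you later want live dynamics. Should you find a difference, confirm it in a second knockout clone or by restoring VPS35, because HeLa clones vary considerably on their own.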